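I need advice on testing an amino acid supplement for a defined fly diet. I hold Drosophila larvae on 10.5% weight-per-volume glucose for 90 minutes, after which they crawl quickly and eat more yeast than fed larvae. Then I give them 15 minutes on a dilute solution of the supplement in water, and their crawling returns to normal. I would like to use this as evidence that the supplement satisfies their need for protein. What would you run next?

Run the same recovery with the supplement left out. Your glucose is 105 g/L divided by 180 g/mol, or 0.58 M, which matches 20% sucrose. Ninety minutes on that much sucrose leaves larvae thirsty enough to drink about twice as much, and water by itself restores their crawling. Glucose may well act similarly, though you will need to confirm it. The water in your supplement could therefore be doing the work.

Divide glucose-treated larvae among plain water, supplement solution and continued glucose for 15 minutes. Rinse them quickly and equally, then track them together with fed controls. Check drinking in a separate batch straight off the glucose.

If plain water works as well as the supplement, the slowing points to rehydration and gives no evidence of nutritional value. If the supplement closes a gap that water leaves, that part may be nutritional.

Then repeat those groups and measure yeast intake. A fall in yeast appetite with the supplement, beyond any fall with water, would support your claim much better.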